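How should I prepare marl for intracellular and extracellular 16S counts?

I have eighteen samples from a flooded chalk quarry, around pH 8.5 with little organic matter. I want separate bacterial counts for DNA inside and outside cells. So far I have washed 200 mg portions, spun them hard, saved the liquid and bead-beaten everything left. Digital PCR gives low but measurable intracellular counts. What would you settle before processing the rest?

Most people would bead-beat everything, as you did, to include attached cells. However, even 200 mg of solids can lose more DNA than those cells add. Retaining solids can help with soil, compost or sludge, but for sediment, start without them.

Add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently twice for 5 minutes, chilling between. Spin at 500×g for 10 minutes, then repeat twice with 400 µL of buffer. Spin the pooled supernatants at 10,000×g for 30 minutes, keeping all spins at 4 °C. Bead-beat only that pellet, and purify extracellular DNA from the liquid without lysis.

Reports are mixed, so test this. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and wait 15 minutes. Extract pellet, solids and both together using identical buffers. Percent recovery is 100 × copies/µL of eluate × elution volume ÷ copies added. If combining yields less than the pellet alone, keep them apart. Also check crossover between fractions and native 16S yields and profiles, since spikes probably detach more readily.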